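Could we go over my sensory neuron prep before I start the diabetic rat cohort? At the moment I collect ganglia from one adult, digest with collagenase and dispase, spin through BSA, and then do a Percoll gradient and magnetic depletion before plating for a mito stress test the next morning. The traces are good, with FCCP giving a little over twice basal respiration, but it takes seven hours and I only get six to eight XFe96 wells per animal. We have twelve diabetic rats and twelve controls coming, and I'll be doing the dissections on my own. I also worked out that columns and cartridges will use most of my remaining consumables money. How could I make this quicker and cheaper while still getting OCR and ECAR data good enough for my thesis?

I would drop both Percoll and the magnetic depletion and keep the BSA spin. Those extra steps cost time and neurons, and mixed DRG cultures are well accepted for diabetic bioenergetics. Neurons are so much larger than glia that they can supply most of both OCR and ECAR in overnight cultures, even at about 10% of cells.

1. Pilot this on one spare rat, splitting the digest between the short and full protocols. Switch if you get more wells and FCCP still roughly doubles OCR.
2. Include uncoated wells of the short prep, and wash half repeatedly shortly after plating to remove the weakly attached neurons. Assay next morning and stain to confirm that plenty of glia remained. Washed rate divided by mixed rate, scaled to equal glial counts, estimates the glial share. Repeat with your first diabetic rat, since diabetes may activate glia.
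3. For the cohort, keep your digestion, spin through 15% BSA, and plate on poly-D-lysine and laminin. Try 2,500 to 5,000 neurons per well, aiming for five or six wells per animal.
4. Process one diabetic and one control rat per day, alternating the order and sharing a plate. That needs twelve cartridges and balances day effects. Stagger induction to match diabetes duration.
5. Add 50 mM 2-deoxyglucose through the fourth port to check that acidification is glycolytic without buying another cartridge.
6. Stain afterwards for NeuN and nuclei, normalise to neuron count, and report the neuronal fraction, since diabetes could change it. Your n is the number of rats.

If the glial share is small, describe both readouts as mostly neuronal. If it could explain your effect, report DRG culture metabolism, or keep the column and drop only Percoll if your thesis depends on specifically neuronal glycolysis. If myelin remains troublesome in the pilot, use Percoll in place of BSA. Settle the protocol before the first cohort animal.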